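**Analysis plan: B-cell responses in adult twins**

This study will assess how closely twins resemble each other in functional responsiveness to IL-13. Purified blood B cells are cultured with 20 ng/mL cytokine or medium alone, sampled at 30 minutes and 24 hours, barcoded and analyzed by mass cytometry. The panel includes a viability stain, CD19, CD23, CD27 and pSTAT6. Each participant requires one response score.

Early pSTAT6 counts arise from both full-length IL-13Rα1 and a truncated isoform that antagonizes subsequent gene induction. Because the mixture differs between people, phosphorylation can overstate function on any instrument.

The primary score will therefore be the CD23-positive percentage of live B cells after 24 hours with IL-13, minus that after 24 hours in medium. Twin correlations will use this score, and 30-minute pSTAT6 will be secondary. As evidence in donors remains limited, we will plot the endpoints together and reassay participants at either extreme.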